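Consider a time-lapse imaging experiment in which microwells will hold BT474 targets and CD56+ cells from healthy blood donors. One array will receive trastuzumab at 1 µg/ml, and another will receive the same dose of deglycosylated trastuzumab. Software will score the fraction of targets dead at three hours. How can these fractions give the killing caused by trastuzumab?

Primary effectors will meet a high antibody dose here, conditions under which one deglycosylated trastuzumab preparation is known to trigger killing, for reasons still unsettled.

Let N be death without antibody, T the parent's contribution and R the deglycosylated lot's contribution. The arrays measure N + T and N + R. Subtraction leaves T − R, understating T whenever the lot is active.

Add an array of effectors and targets without antibody, and subtract its value, N. Treat the lot as negative only at doses where it matches N while the parent kills.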